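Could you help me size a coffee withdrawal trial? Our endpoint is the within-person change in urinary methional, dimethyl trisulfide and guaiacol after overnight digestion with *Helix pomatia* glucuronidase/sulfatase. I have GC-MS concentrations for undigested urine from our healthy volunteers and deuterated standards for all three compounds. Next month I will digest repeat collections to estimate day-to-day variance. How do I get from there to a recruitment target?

Your variance is only usable if the digests fall within calibration. Although methional and dimethyl trisulfide have no obvious conjugation site, expect digestion to raise them roughly tenfold and fifteenfold. Guaiacol can rise about six hundredfold. Spiking for unchanged sulfur compounds would push results off the curve, and dropping or capping those values would understate variance and leave you recruiting too few people.

1. Make a separate standard mixture for digests, with each spike in ng equal to undigested concentration in µg/L × urine volume in mL × expected rise. Add it after incubation.
2. Calibrate analyte-to-standard ratios from 1:5 to 5:1.
3. Try several individual urines, both on and off coffee, because these factors rest on little evidence and may shift with diet. Adjust toward 1:1 and rerun anything out of range.
4. From valid, creatinine-normalized results, calculate s, the standard deviation of within-person log differences.

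For 80% power at two-sided 5% significance, you need approximately n = 7.85 × (s/δ)² + 2 completers, where δ is the log change worth detecting.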